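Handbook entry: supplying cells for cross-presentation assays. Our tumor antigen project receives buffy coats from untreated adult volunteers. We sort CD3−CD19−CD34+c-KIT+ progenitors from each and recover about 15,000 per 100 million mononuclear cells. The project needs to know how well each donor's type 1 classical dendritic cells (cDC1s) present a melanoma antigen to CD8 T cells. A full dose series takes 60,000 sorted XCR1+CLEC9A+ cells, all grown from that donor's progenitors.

1. Skip cytokine pre-expansion. Non-mobilized progenitors can stall without feeders and grow poorly on OP9-only stroma, leaving the assay short of cells.
2. Irradiate human bone marrow mesenchymal stromal cells (MSCs) at 16 Gy and OP9-hDLL1 at 30 Gy. Seed 2,250 and 750, respectively, per round-bottom 96-well in IMDM with 10% fetal calf serum, antibiotics and 50 µM β-mercaptoethanol. Using MSCs instead of parental OP9 raises live yield roughly tenfold, while OP9-hDLL1 provides Notch signaling.
3. Wash gently after 24 hours and add 1,000 progenitors per well. Include FLT3L (100 ng/mL), SCF, TPO and GM-CSF (5 each), IL-7 (1) and M-CSF (0.5).
4. Renew half the medium and cytokines every six to seven days, harvesting between days 14 and 21.
5. Pilot this first, because results differ between laboratories. Expect about 100-fold total expansion, but count XCR1+CLEC9A+ cells, which are only a subset.
6. Calculate progenitors needed as 60,000 ÷ (gated yield per progenitor × sorting recovery), and add wells accordingly.
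7. Sort before adding T cells, since cDC2-like and CD141+ monocytic cells also develop.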